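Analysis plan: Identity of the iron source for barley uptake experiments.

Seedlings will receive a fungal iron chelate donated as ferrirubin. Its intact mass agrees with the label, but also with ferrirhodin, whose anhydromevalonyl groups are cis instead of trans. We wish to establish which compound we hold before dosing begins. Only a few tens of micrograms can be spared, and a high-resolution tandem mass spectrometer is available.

An aliquot will be freed of iron with 8-hydroxyquinoline, because fragmentation of the intact chelates discriminates poorly between them. After cleanup and confirmation of the 52.91 Da decrease, the protonated ligand will undergo MS/MS at several energies.

We will accept the trans label if elimination of internal hydroxyornithine (130.074 Da), leaving all three acyl groups in place, is consistently prominent. Predominant serial elimination of 112.052 Da acyl units will instead indicate cis. A minor 130.063 Da loss, representing acyl plus water, will not count toward trans. Ambiguous material will be checked against standards.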